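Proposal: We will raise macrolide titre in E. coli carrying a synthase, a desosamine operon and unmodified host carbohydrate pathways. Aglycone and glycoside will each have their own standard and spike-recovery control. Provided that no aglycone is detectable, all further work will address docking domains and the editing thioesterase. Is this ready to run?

Review: Aglycone lost during extraction is the obvious worry, but your recovery controls cover it. My concern is that the intended route shares its starting material with background activities, which can tie up much of a limited stock. Unrelated DNA slows target detection by the enzyme Cas12a, for example, probably by detaining it at decoy sites.

Here, host pathways divert desosamine's TDP-sugar precursor. Your criterion could miss that because, for reasons still unresolved, sugar genes can sharply reduce polyketide output while conversion stays complete. You would dismiss what may be the largest improvement available.

Undetectable aglycone does not exclude a tenfold gain from better sugar supply. Please add triplicate cultures of a matched strain lacking the sugar genes, and compare total molar output. If the glycosylating strain falls far short, delete rmlC, wecDE and vioAB where present, keeping rmlA and rmlB, before starting on the synthase.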